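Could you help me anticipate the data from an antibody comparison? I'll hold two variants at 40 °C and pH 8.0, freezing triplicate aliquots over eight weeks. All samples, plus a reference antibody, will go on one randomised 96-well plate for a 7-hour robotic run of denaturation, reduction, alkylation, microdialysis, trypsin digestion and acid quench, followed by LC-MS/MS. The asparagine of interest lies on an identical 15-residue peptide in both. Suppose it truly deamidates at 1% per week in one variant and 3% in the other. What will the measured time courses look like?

Let's ask what differs between the variants once they reach the plate. Robotic digestion and recovery might differ from manual preparation, but every sample here gets the robot, in randomised positions. We also measure a ratio within one peptide, so overall losses cancel. Selective recovery of the deamidated form could skew the percentages slightly, but the peptide is identical in both variants, so that skew is shared and won't erase a threefold difference.

Next, seven hours of preparation can itself cause deamidation, perhaps one to a few percent. Would that cancel too? The structural differences that set the storage rates disappear on denaturation and digestion, so both variants should gain about the same amount at every time point. That raises the intercept and barely compresses the slopes.

We should therefore see two nearly straight rising lines, starting from a small baseline, with initial slopes near 1 and 3 percentage points per week. By week eight they will have gained roughly 8 and 21 points, the faster one bending slightly as intact asparagine is depleted. With a 2% baseline, they would end near 10% and 23%. Fitting the logarithm of the unmodified fraction against time should recover the threefold rate difference.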